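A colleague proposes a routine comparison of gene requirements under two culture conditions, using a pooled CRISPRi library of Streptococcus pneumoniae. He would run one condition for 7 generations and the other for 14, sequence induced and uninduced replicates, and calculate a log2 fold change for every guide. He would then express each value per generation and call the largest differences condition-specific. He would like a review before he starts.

Dividing by generations is the standard move, and it assumes a proportionality that fails in this system. Pooled S. pneumoniae CRISPRi log2 fold changes do not scale linearly between 7-generation and 14-generation conditions, so what remains after division can pass for a gene requirement.

His best revision is to give both conditions the same generations and handling. Failing that, he should draw long-run against short-run fold changes, labeling guides with hardly any reads. Division is acceptable for a straight line with slope close to two. If the bend involves only labeled guides, those become bounds and the others can be divided.

Anything else requires one medium sampled at both durations and handled the same way. If the discrepancy goes away, he should suspect medium or handling and leave it uncorrected. If it stays, he can rerun with matched generations or try cyclic LOESS, which brings samples into line using smooth curves. It presumes most guides respond similarly, so it can remove real global differences. The version to try first, whose accuracy has yet to be shown, runs as follows.

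1. He converts to counts per million, drops poorly covered guides, and takes each condition's uninduced mean as b.
2. He estimates strain doublings with n = m + log2((x + 0.5)/b), using induced abundance x and culture generations m.
3. He passes matrix N, with guide rows and all induced samples as columns, to limma's normalizeBetweenArrays(N, method="cyclicloess"), obtaining n*.
4. He computes b × 2^(n* − m), restores each induced sample's original total, and rounds. Uninduced counts stay raw.
5. He replots and fits ~ condition * exposure in DESeq2. A slope near one calls for induced/uninduced coding, which avoids a second correction. Otherwise, exposure is generations of induction, zero for uninduced, then centered and scaled.
6. He tests interactions at lfcThreshold=1 and alpha=0.05, with threshold units following that coding.

I would approve the proposal once it requires individual mutants or a generation-matched screen to confirm every correction-dependent hit.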